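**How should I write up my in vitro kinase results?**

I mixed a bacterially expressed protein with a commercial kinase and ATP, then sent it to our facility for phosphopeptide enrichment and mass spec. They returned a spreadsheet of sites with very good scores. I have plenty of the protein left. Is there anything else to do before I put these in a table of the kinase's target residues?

**Best answer**

People commonly label every high-scoring site a target, but that assumes the substrate would give none alone. Bacterial preparations can, sometimes accounting for about half the list, and scores cannot reveal a phosphate's source. Reports are mixed, so test yours.

Send the facility at least three substrate-plus-ATP reactions and three with kinase too, all from one batch. Ask for identical digestion, enrichment, measurement and searching, with controls injected first. Don't settle for one control, because background sites flicker in and out between runs.

Count each site's detections across all peptides covering it. Then get peak areas from every run, including those without an identification, normalised to β-casein spiked in before digestion.

Credit the kinase only where a site recurs with it and is either absent from controls or raised clearly beyond replicate scatter. Unchanged sites don't qualify. Print the control results in your table, and check crucial sites with radiolabelled ATP and alanine mutants. Check coverage too, since real targets can be missed.

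Until then, your heading should read "sites detected".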